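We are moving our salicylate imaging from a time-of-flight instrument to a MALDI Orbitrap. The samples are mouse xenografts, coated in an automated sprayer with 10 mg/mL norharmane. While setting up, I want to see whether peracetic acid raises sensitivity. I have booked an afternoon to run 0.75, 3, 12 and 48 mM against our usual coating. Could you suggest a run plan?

Your jump from 3 to 12 mM passes over the likely optimum, around 5 mM. Even 10 mM tends to suppress salicylate, probably partly through coarser crystals, and changing analyzers cannot repair the coating.

Spend the afternoon on 2, 3.5, 5 and 7 mM plus your usual matrix, using triplicate salicylate droplets dried on undosed tumor. Compare mean m/z 137.02 intensities and view each coated section by polarized light. Keep the level combining small, uniform crystals with a reproducible gain, preferring less when tied. Evidence is limited, so let your sections decide.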